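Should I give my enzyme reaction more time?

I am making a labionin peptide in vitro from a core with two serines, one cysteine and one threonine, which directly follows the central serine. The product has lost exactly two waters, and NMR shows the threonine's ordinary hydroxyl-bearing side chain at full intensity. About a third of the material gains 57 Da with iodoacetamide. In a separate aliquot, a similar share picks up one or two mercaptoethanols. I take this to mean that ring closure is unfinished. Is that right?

A hasty verdict based on the sequence would blame the threonine position for the adducts and pass an unfinished batch. Your reading is the right one.

A complete labionin peptide can take up plenty of thiol when the in-ring residue following its central position is dehydrobutyrine, because ring formation can activate that alkene. This requires the threonine to have been dehydrated. Your NMR shows that it is intact, so both water losses belong to the serines, and the available acceptors are dehydroalanines. Finished labionin would have used up both. The iodoacetamide result independently shows that some cysteine is still free.

Extend the incubation, adding fresh enzyme if necessary, and keep the cysteine reduced. Retest aliquots for the +57.02 Da shift and for additions of 78.01 Da. In each test, divide the summed adduct signals by the total of adduct and unreacted signals, assuming comparable ionization. Both fractions should fall as the rings close. Finally, confirm labionin by hydrolysis, derivatization and LC-MS, since closure itself leaves the mass unchanged.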